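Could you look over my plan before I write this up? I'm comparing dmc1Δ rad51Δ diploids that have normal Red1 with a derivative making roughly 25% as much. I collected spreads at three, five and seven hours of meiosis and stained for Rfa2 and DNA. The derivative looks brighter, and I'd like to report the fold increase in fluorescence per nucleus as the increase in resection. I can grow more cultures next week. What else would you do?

I would hold off on that number. RPA forms large clumps in DAPI-poor parts of spreads, more often when Red1 is low. They are also frequent in rad50S cells, which cannot resect. Your derivative probably does resect further, but total fluorescence is likely to exaggerate the change.

1. Grow and stain rad50S versions of both Red1 genotypes in parallel. Break-free or premeiotic controls could miss clumps that need breaks or meiosis.

2. Add Zip1 staining, analyze positive nuclei, and check spindle separation. Your derivative fails to arrest, so late samples may have left prophase.

3. Draw one outline around the entire spread and a second mask on chromatin alone. Do not fill or dilate the second.

4. Set clump cutoffs for large area and weak DAPI using rad50S, then apply them with genotypes hidden. A brightness cutoff could discard long, genuine tracks.

5. Score at least 100 nuclei per strain and report the proportion containing clumps. Retain these nuclei, since discarding them would filter your strains unequally.

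6. Sum the foci and tracks on chromatin outside clumps, then subtract retained area multiplied by background per pixel.

7. Divide clump intensity by whole-spread intensity, subtracting background from both. This tells you how contaminated your original measure was.

8. Confirm that corrected rad50S signal is close to baseline and that your difference holds under other reasonable cutoffs. Masking is not a validated resection assay, so draw no resection conclusion from the images if either check fails.

9. Rest your tract-length claim on a hotspot Southern. Resection smears the break fragment downward, while longer tracts destroy restriction sites and yield bands above the parental fragment. Divide those bands by total lane signal and subtract the time-zero fraction.

10. Quantify breaks separately, expecting roughly three quarters of normal in your derivative.

Give the controls and blot priority next week. Even if blot and images agree in direction, that does not validate your fluorescence ratio, because clumps push the same way.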